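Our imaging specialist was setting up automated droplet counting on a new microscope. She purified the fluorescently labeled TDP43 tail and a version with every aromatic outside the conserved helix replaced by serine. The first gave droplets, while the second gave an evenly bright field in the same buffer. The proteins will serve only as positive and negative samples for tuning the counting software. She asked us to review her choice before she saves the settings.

Confirm that the negative sample really is droplet-free at the same protein concentration, labeling level and exposure as the positive one. Inspect several fields, then spin an aliquot and check that the protein stays in the supernatant. If it does, her choice is sound.

Wholesale aromatic replacement becomes a problem when someone uses it to ask whether a biological activity needs condensation. In TDP43 it removes two tryptophans beside the helix that contribute to exon skipping, although droplets can form without them. A splicing experiment therefore calls for changing only phenylalanines to serine, which stops condensation and preserves most activity.

Her samples, however, are only being used to tune software. No activity is measured, so the tryptophans' other job cannot affect the answer, and she has no reason to make another protein. She should set the intensity and size thresholds to detect the wild-type droplets while ignoring background in the mutant, check the counts by eye on fresh images, and save the settings.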